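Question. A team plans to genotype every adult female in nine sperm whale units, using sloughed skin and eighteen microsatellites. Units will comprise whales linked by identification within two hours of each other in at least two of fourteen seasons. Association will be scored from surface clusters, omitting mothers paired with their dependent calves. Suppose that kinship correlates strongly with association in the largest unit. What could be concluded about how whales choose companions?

Model answer. The grouping compresses a long history into one fixed classification. Wherever a few encounters establish a permanent connection, separate groups can acquire one label, and differences between them then pass for variation within a group.

Here, the largest unit might hold two matrilines that are often apart, or two units that gradually merged. Pairs within each set would tend to be both closer kin and more frequent companions than pairs across sets. That would strengthen the correlation even if whales showed no preference within their own set. The result therefore shows that relatives spent more time together, but does not establish that they select each other from a cohesive unit.

The two-hour, two-year rule can conceal either history, even when no single link holds the unit together. The team should calculate daily half-weight indices and modularity for each well-observed year, treating values above about 0.3 as suggestive, and compare modules with genetic mother-offspring clusters. It should also count days together and apart. Fluctuating association calls for one unit with labelled modules. A sustained rise to near-constant company calls for retaining the original units and dating their merger. Since no validated cutoff separates these cases, the kinship test should be run both pooled and split.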